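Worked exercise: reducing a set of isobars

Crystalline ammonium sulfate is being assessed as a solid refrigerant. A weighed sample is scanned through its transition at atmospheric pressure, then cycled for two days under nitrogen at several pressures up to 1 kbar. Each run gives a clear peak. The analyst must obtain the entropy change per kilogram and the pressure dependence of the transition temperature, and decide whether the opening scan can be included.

A hasty analysis might reject the opening scan because nitrogen was used, thereby losing a valid point. That precaution belongs to flexible porous frameworks, where gas entering the pores can lastingly shift the transition and deactivate much of the sample. Ammonium sulfate is a dense salt with no pores to enter, so the nitrogen simply transmits pressure. Integrate dQ/T across each baseline-corrected peak and divide by the weighed mass. Then fit transition temperature against pressure, including the atmospheric point and treating heating and cooling separately.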